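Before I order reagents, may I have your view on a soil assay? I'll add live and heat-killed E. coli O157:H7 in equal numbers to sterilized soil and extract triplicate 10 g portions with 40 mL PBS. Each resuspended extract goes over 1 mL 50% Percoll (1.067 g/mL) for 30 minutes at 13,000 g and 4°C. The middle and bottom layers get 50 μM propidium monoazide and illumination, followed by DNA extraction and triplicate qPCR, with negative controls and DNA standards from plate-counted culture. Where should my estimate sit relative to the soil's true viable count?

I'd expect an estimate near the viable count, since propidium monoazide should suppress most signal from the heat-killed half. Could the Percoll spin injure or discard live cells, though? It would have to rupture their membranes or leave them in the top layer. Percoll is gentle, and E. coli readily tolerates 13,000 g in the cold. Live cells, at roughly 1.08–1.10 g/mL, are also denser than your medium, so they should move into the layers you keep. Any dead cells accompanying them still meet the dye.

So the expectation holds. Your estimate should track the viable count, probably somewhat below it because recovery from soil is never complete. Go ahead and order.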